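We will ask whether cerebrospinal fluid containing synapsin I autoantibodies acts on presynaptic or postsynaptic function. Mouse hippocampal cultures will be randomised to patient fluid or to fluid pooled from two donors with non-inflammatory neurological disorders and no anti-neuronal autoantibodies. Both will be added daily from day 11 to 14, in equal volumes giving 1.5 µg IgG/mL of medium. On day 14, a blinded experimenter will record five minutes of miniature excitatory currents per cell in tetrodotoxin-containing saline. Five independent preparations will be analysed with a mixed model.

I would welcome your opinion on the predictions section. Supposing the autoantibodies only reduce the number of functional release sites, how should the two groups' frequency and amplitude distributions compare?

In tetrodotoxin, each miniature current reflects the spontaneous release of a single vesicle. Frequency depends on the number of functional release sites and their release rate, whereas amplitude depends mainly on vesicle content and postsynaptic receptors.

Human cerebrospinal fluid or its ordinary IgG could itself alter transmission, which would matter if the comparison were with untreated cultures. Here both groups receive human fluid at the same volume, IgG concentration and schedule, so those general effects are shared and the control provides the appropriate baseline.

The predictions section should state that patient fluid will lower frequency and leave amplitude unchanged. Per-cell frequencies should shift downward, and the cumulative distribution of inter-event intervals should shift to the right. The reduction should be roughly proportional to the sites lost, so losing a third would lower frequency by about a third and lengthen the mean interval by about half. The amplitude distributions should overlap, because each remaining site still delivers a normal quantum to normal receptors. That pattern would be consistent with the proposed presynaptic action.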